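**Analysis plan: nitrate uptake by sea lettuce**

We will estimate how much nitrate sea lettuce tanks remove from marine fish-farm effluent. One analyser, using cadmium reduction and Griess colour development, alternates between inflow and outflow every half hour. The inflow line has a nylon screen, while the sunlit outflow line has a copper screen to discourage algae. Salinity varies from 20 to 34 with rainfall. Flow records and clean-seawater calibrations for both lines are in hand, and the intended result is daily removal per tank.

Most people would begin by subtracting outflow nitrate from inflow nitrate and multiplying by flow. Here, that could credit the seaweed with an analytical loss. Copper at an intake can depress readings by roughly 20–90%, and only the outflow line carries it.

The probable reason is that chloride and thiols preserve released copper as Cu(I), which catalyses destruction of the diazonium intermediate in the colour reaction. Water leaving fish and seaweed tanks may well contain thiols, whereas our calibration solutions do not. The mechanism is not directly established, and its importance in this effluent must be measured.

1. **We will make both lines copper-free before collecting uptake data.** Each will receive a 0.45 µm polyethersulfone filter in plastic housing, with no brass or bronze fittings. This is the most important change.
2. **We will assess the old screen in fresh outflow water.** Portions of the same batch will pass through the screen and the plastic assembly in replicate, with normal standing times, at low, intermediate and high salinity.
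3. **We will quantify its effect.** Relative error in percent is 100 × (screen mean/plastic mean − 1). If a shortfall exceeds replicate variation, any earlier outflow readings will be excluded. We will not apply a single adjustment, because the error can shift with salinity.
4. **We will run a defined thiol challenge.** Both assemblies will sample nitrate in artificial seawater with 8 mg/L glutathione. Cu(II) additions will not count as clearance, because cadmium systems tolerate that form.
5. **We will control algae by changing filters.** Inspections at the sunlit outlet will determine how often.
6. **We will verify both lines independently.** Bottles filled away from the intakes will be matched to simultaneous readings.
7. **We will then calculate removal.** Flow × (inflow concentration − outflow concentration) will be integrated over each day and adjusted for changes in the nitrate stored in the tank water. The result includes microbial removal as well as seaweed uptake.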